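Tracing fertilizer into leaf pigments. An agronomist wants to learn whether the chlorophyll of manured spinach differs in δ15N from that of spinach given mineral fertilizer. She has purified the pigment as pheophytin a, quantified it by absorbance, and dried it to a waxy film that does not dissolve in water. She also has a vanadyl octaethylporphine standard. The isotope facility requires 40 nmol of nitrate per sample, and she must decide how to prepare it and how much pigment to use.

A water-repellent film seems a poor candidate for aqueous digestion, which invites using extra pigment to offset losses. Yet strongly alkaline persulfate converts nearly all the nitrogen in dried vanadyl octaethylporphine to nitrate with no ultraviolet step. Poor recovery probably reflects a shortage of base, since 0.05 M persulfate uses up about 0.1 M hydroxide as it decomposes.

Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL, giving 0.05 M and 0.5 M. Dry 10 nmol of pigment, which holds 40 nmol of nitrogen, in a combusted vial. Add 1 mL of reagent, seal, and autoclave for 55 minutes at 120°C alongside standards and blanks. Recovery is blank-corrected nitrate divided by four times the moles of pigment. If it disappoints, examine the alkalinity first.

The case for skipping irradiation rests on pure standards, and leaf extracts may behave differently. The agronomist should therefore digest splits with and without six hours of ultraviolet exposure in dichloromethane before drying, and keep irradiating her samples until both yield and δ15N are shown to agree.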